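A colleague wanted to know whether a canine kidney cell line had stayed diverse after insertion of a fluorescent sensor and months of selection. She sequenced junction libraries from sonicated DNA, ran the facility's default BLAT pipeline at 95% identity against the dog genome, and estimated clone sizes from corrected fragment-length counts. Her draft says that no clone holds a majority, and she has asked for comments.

These data arise when many copies of one flanking sequence are broken at random and amplified. A clone's reads therefore share any disagreement with the reference, and the identity filter can erase even a majority clone. Its fragments also repeat lengths, so corrected counts can still understate it. Before claiming diversity, she should remap with BWA-MEM, filtering on mapping quality and intact junctions, and compare read fractions, allowing for PCR bias. Future linkers should carry unique molecular identifiers. Her line may be unaffected, so she should test any cutoff on clones with known copy numbers, checking that every insertion appears.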